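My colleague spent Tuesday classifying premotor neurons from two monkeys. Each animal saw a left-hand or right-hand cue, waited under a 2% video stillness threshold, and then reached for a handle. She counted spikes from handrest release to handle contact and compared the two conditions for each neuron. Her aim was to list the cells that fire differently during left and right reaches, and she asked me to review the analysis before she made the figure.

Her comparison is appropriate. Tasks like this cause trouble when activity during the wait is interpreted as sensory processing or planning. An animal can make tiny, instruction-specific movements while passing the video threshold, and the associated commands or feedback can masquerade as preparatory tuning. A claim about that period would call for decoding the instruction from each animal's residual motion.

Her counting window, however, begins when the hand leaves the rest. The monkey is openly reaching, and motor commands and sensory feedback are part of the activity she set out to describe. Nothing in her conclusion depends on the animal having been motionless. Predicting the hand from video in this window would merely confirm that it performed the task.

I told her to proceed as planned. She should divide each count by its window's duration, compare left and right rates with a permutation test, control the false discovery rate across neurons, and show each monkey's results. The figure can describe the selected cells as hand-selective during reaching.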